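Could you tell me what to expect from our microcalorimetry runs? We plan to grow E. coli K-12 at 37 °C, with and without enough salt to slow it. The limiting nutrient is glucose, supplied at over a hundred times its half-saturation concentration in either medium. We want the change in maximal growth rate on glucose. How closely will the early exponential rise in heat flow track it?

It should track it closely, though you are asking one slope to report on something with two ingredients. Such summaries mislead when their ingredients move in opposite directions. In batch cultures, lower nutrient affinity can offset a higher maximal rate, and later phases can change unseen. That is why broad toxicity questions need both parameters, phase by phase, from heat flow plotted against cumulative heat.

Cancellation, however, requires affinity to influence the slope. Your glucose keeps early growth above 99% of its maximum in both media, and later phases lie outside your question. Fit the logarithm of heat flow against time over the early exponential stretch, as usual. Expect the slope to fall by essentially the same fraction as the maximal rate.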